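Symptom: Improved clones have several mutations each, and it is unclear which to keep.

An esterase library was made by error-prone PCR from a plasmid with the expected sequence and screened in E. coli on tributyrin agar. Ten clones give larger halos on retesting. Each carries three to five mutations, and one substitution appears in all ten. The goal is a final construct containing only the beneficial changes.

Keeping only the universal substitution may leave you with an enzyme no better than the parent.

Possible cause: An undetected template variant or early copying error became widespread before screening. Later errors made its carriers look unrelated.

Check: Sequence about four random colonies from the same library, taken from plates containing only the plasmid's antibiotic. Another read of the template will not reveal library frequencies. Compare all changes, counting duplicate winners once. A silent change that always accompanies the substitution points to shared descent.

Interpretation: A mutation seen in both random and improved colonies is probably background. At a starting frequency of 95%, a neutral change appears in ten out of ten winners with probability 0.95^10, or about 60%. Absence from four colonies argues against dominance but does not prove rarity.

Remedy: Shortlist the mutations left after setting background aside. Test each, and the universal substitution, separately in a clonally pure, verified parent, using fresh cells and a parent control. Pair unsuccessful candidates with the universal change before discarding them.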